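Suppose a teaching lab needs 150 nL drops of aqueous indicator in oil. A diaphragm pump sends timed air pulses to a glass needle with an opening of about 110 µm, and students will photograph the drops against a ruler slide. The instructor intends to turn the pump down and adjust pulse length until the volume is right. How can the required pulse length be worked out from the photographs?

Each pulse expels a sphere, so its diameter gives V = πd³/6. Repeating this across stable durations gives a calibration, which you can invert for any volume within its range.

Pressure sets that range's floor: about 25 nL at full drive, and roughly double at reduced drive. Turning down therefore hurts when you want the smallest possible drop. But 150 nL clears both floors, and scatter stays near 15% either way.

Keep the lower pressure as planned. Fit volume against duration, read off the pulse for 150 nL, and confirm that fresh drops measure about 660 µm across.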